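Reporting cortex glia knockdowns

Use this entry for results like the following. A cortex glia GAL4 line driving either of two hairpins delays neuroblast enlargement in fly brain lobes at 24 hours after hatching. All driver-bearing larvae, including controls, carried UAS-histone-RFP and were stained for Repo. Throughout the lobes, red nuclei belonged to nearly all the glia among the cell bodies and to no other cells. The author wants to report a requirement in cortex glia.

Subtype claims go wrong when a driver reaches additional cells at the age and site assayed, as moody-GAL4 does with neuropil glia in young larval brains. Here the assayed lobes themselves show expression confined to cortex glia, so proceed normally.

1. Compare neuroblast diameters with controls, using larvae as replicates, because cells within a brain are not independent.
2. Include the existing red-channel images, because they show where the driver was active.
3. Report the cortex glia requirement for this stage and region, because there is no second labeled population to exclude.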